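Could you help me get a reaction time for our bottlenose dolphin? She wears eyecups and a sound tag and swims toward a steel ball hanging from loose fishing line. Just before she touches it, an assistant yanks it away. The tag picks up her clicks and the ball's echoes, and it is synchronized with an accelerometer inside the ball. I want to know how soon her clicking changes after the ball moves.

Start the clock from her echoes. Plot the echo envelope after each click as a column, with range = sound speed × delay / 2. The ball's trace forms a V where range stops falling and starts rising. Keep trials with a sharp V, and measure latency from its apex.

Use the accelerometer for pull strength. It registers the loose line tightening and the ball turning, which barely alter the echo. Its onset can come about 100 ms early, enough to double the apparent reaction time. Check that lead on your own rig.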